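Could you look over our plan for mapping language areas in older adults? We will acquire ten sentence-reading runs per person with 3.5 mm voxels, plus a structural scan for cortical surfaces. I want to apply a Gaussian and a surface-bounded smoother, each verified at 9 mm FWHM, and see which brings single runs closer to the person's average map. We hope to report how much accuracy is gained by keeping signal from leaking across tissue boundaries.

Your voxels are at least as wide as most of the cortex is thick. On such a grid, cutting connections across the white and pial surfaces leaves each voxel with considerably fewer neighbors to average. Even with both widths verified, you would be comparing weaker smoothing with stronger smoothing. How much of a resulting advantage comes from that, and how much from reduced leakage, is an open question.

Start by finding out whether smoothing helps at all. Analyze the data unsmoothed and with each method at 3, 6, 9 and 12 mm. In coarse motor maps, the bounded smoother beats a Gaussian at 6–12 mm while both trail no smoothing on overlap and absolute error. That applies to uncorrected maps judged against an unsmoothed average containing the scored runs, a setup that could reward light smoothing. Your language maps need their own check.

For each run you score, make the reference from the other nine, which removes shared noise. Calculate mean absolute error, correlation and Dice overlap, 2|A∩B|/(|A|+|B|), where A and B are the active voxels in the map and reference. Name your primary score beforehand, because shifted z-values can hurt Dice and error even when correlation rises. Use permutation tests for significance, as bounded smoothing is unlikely to satisfy random-field assumptions.

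Next, equalize the noise reduction. Fill a participant's own voxel grid with white noise, apply both smoothers at 9 mm, and measure the remaining variance within gray matter. If the values are close, your FWHM match will do. If the bounded smoother leaves more, reduce the Gaussian's width until it leaves the same amount, then repeat the held-out scoring. Expect only a rough match on real data, whose noise is spatially correlated.

Should the advantage vanish, report it as a benefit of lighter smoothing and let your primary score choose between the narrower Gaussian and none. Should it persist, attribute it to anatomy, and adopt the bounded smoother at a width where it also outperforms unsmoothed data.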